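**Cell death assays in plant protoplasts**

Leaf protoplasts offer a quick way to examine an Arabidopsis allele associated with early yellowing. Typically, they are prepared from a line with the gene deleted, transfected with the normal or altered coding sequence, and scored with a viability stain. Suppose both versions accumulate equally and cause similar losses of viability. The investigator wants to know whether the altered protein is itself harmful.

Deleting one gene leaves its paralogs intact. An expressed, redundant paralog may make the added normal protein toxic, disguising the allele's effect. Check for one, and if it is abundant, compare empty vector and both constructs in control and paralog-silenced protoplasts. Confirm silencing, equal expression and healthy vector controls, then normalize to vector within each background. Death that persists only with the altered protein supports a toxic gain of function. The idea rests on sparse evidence from human cells, so verify it with an independent silencing construct and at native expression.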